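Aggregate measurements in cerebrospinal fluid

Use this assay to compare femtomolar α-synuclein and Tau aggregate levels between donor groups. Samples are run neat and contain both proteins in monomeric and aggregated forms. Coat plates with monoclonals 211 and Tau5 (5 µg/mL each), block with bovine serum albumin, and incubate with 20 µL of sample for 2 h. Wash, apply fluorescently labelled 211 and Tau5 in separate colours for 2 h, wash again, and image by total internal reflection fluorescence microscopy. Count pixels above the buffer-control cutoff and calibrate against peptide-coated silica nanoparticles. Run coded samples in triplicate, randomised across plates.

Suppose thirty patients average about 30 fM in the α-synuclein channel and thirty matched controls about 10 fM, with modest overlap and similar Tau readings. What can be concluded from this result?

Each protein is captured and detected with the same monoclonal antibody, which recognises a single site per molecule. Monomers are far more abundant than aggregates and will be captured too, which might seem likely to inflate the count. However, a captured monomer has its only epitope occupied and cannot bind the labelled antibody. Aggregates have spare epitopes and collect several labels, forming bright spots, while the occasional nonspecifically adsorbed monomer gives a weak signal that the cutoff largely excludes. Monomers therefore contribute little to either channel.

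The result indicates that the patients have, on average, about three times the concentration of α-synuclein aggregates found in controls, with no evident difference in Tau aggregates. Coding and randomisation guard against operator and plate effects, and the similar Tau readings argue against a general rise in sample background. Report the values as approximately 30 and 10 fM in nanoparticle equivalents, with a confidence interval for the difference. The modest overlap means that the groups differ clearly, although a single reading will not classify every donor correctly.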